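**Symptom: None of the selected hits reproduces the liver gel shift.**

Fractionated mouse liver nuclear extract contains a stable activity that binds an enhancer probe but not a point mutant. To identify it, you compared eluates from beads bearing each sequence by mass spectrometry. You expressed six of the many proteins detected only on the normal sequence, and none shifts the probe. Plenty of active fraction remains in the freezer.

**Likely explanation:** One binding round leaves heavy background, and your filter may have rejected the true factor because a little reached the mutant eluate.

**Action:** Preclear each sample on the opposite beads, which also empties the control of most of the factor.

1. Divide the fraction equally in gel-shift buffer containing titrated poly(dI-dC). Match DNA loading throughout.
2. Rotate tube A with mutant beads and tube B with wild-type beads for roughly an hour at 4 °C.
3. **Move A's supernatant onto unused wild-type beads and B's onto unused mutant beads**, and rotate again.
4. Wash equally, salt-elute in steps, and submit A's active fraction with B's counterpart.
5. Order hits by spectral and distinct peptide counts. Express the strongest together as well as individually, since binding may require several subunits.

**Checks:** Support for this fix is sparse, so assay the first supernatants. A should still shift, while B should barely do so. If B stays active, repeat step 2 for both with new beads. If A loses much activity, choose another approach.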